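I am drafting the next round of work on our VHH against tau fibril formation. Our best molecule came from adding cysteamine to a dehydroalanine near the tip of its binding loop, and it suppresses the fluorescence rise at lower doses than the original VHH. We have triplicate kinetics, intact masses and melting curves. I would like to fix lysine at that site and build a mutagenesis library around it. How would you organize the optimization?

Hold the library until you know that its starting point works. Your best molecule is a D/L mixture at the modified residue, and its loop may have rearranged during synthesis. An expressed, all-L lysine variant could lack the entire advantage, even after exposure to the same reagents.

Express that one variant now. Run dose curves for it alongside the original VHH, the cysteamine product and an aliquot of the variant carried through both reactions, which controls for processing. Extract the combined elongation and nucleation constants, k₊kₙ and k₊k₂, from unseeded reactions, and examine elongation alone with around 30% seeds. Build on lysine only if it reproduces both the potency and the pattern of inhibition. There is too little precedent to predict the outcome at your site.

For now, write the plan around chemical optimization. Keep expressing the cysteine precursor and screen near relatives of cysteamine, beginning with the dimethylated one. Track melting temperature as you go, and measure inhibition for each scaled preparation, since an intact mass says nothing about its D/L ratio.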